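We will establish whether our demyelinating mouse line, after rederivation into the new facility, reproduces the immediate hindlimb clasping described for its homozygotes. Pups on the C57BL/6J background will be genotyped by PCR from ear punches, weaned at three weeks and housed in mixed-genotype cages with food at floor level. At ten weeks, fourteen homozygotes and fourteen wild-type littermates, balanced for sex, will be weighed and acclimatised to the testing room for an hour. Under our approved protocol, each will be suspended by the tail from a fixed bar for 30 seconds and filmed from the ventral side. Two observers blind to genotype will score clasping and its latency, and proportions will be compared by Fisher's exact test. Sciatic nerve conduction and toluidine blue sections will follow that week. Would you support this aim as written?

Hanging a mouse by its tail reveals clasping provided the animal stays head down with its hindlimbs free long enough for us to see them. The background deserves a thought here, because C57BL/6J mice are prone to climbing their own tails. If healthy littermates climbed while weaker homozygotes could not, we would have unequal observation time between genotypes.

How much would that matter here? Climbing is most damaging when we measure immobility over several minutes. We are looking for an immediate posture within a thirty-second suspension, so the informative moment should usually come before any sustained climb. Ventral video also lets the observers distinguish hindlimbs retracted against the belly from a mouse curling up to reach its tail. An occasional late climb is unlikely to change the classification, so I see no need for a tail guard.

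Next we can ask whether the mutants are able to show the sign. Severe neuropathy could leave limbs hanging limp, but clasping is already described in this line, and its loss would be a relevant finding. Floor-level food reduces the risk of weakness from poor feeding, and weighing would expose a large deficit. Tremor might reveal genotype to the observers, but prompt clasping is a conspicuous endpoint that can be checked on film.

Clasping also occurs in disorders unrelated to myelin. However, we are asking whether a known phenotype persists, and conduction measurements and nerve sections will assess the myelin directly. They follow the behavioural test, so they cannot disturb it. Rederivation may have altered the microbiota or disease severity, but that is part of our question, and co-housed littermates provide the right comparison. Fourteen per group should comfortably reveal a sign present in most homozygotes and few controls.

I would go ahead as planned. I am fairly confident that the remaining risk from tail climbing is small, because the expected response is immediate, the suspension is brief and the filming shows what the hindlimbs are doing.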